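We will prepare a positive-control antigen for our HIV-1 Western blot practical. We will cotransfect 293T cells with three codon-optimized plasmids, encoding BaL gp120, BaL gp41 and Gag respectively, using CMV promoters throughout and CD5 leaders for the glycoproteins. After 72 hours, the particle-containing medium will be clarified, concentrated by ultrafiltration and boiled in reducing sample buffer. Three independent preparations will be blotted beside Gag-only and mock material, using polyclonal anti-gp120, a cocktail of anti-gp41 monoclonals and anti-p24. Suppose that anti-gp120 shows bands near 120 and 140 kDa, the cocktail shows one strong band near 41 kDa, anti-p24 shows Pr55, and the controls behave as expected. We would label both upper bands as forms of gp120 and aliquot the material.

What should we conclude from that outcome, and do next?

Your reading of the two upper bands looks right. A band near 140 kDa would ordinarily raise the possibility of uncleaved envelope precursor, but here gp120 and gp41 are translated from separate plasmids, so no polypeptide contains both. A gp41 oligomer that survived boiling could run in that region, as could a stubborn complex of the two glycoproteins. Either should react with the gp41 cocktail, however, and that shows only a strong band at 41 kDa. It is unlikely that several epitopes would all be hidden after denaturation and reduction.

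Ultrafiltration also concentrates proteins from the cells and any serum, which a polyclonal antibody might recognize. Those would appear in the mock lane, or in the Gag-only lane if they traveled with particles, and both controls behave as expected.

That leaves gp120 itself. About half its mass is carbohydrate, and differences in processing during secretion can readily spread it over this range. Glycosylation is the likeliest explanation for the doublet, although the blot does not prove it. Digesting the glycans could settle that detail, but would not change how you label or use the material.

Much of the gp120 is probably free in the medium, since separately made subunits cannot be assumed to assemble. Pelleting the particles would have risked losing it, whereas ultrafiltration retains soluble protein along with particles and vesicles carrying gp41. The blot therefore shows that all three antigens are present, without showing that they share a particle, which is all a boiled control requires. Gag remains as Pr55 because you supplied no viral protease.

Go ahead and aliquot and freeze the material. Label both upper bands as gp120, probably differently glycosylated, and the others as gp41 and Pr55 Gag, the band students should expect from anti-p24.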